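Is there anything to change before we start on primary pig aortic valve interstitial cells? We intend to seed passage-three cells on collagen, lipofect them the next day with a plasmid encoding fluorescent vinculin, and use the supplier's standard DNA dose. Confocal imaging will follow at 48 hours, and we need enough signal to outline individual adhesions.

I would run a pilot first. You need normal protein production from cells that have just received foreign material, and routine procedures can set off responses that outlast them. Simply replating MC3T3-E1 bone precursors, for example, activates a stress signal for hours, possibly through the tension of spreading.

Your cells get a day to recover from plating, but the plasmid stays with them. In primary endothelial and vascular smooth muscle cells, DNA sensing probably limits expression in addition to any delivery problem. If valve cells share this, adhesions will be dim and you may wrongly blame the fusion protein. That is only a suspicion for your cell type and species.

In human aortic endothelial cells, 5 µM MRT67307, a TBK1/IKKε inhibitor, increases expression four- to fivefold in complete medium, using only 2.5 µg DNA per million cells. Try that DNA dose and double it, each with inhibitor ranging from zero to 5 µM. Add the drug just before the complexes, rinse and replenish at 4 hours, and wash it out at 24. A blot at 48 hours should show more protein if the suspicion is right. Adopt the lowest doses that give healthy cells with visible, normally placed vinculin.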